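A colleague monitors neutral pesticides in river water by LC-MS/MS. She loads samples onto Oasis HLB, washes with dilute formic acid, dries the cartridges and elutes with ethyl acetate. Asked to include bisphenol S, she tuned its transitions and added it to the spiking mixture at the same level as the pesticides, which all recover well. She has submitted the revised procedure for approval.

The spike level is premature. With this wash and eluent, HLB can lose most of some phenolic or acidic compounds, including bisphenol S, while the pesticides look fine. She should run HLB beside Bond Elut Plexa, with blanks and triplicate water samples spiked before and after extraction. Percent recovery is 100 times the before-spike area divided by the after-spike area. Every pesticide belongs in the test, because polar neutrals can do worse on Plexa. The evidence is limited and comes from urine, so her own recoveries should decide the sorbent first and the spike level second.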